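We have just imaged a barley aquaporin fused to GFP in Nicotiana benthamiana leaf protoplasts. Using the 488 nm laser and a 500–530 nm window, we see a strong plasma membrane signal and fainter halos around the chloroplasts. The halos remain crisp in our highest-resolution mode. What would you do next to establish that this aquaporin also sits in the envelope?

First find out what emits the halos. Chloroplast autofluorescence can appear as a green rim at your settings, although chlorophyll peaks in the red, and better resolution does not remove it.

Image protoplasts lacking GFP with unchanged power, gain and display settings to gauge the background. Then run the most informative test, which is fluorescence lifetime imaging in the green channel. Measure halos, plasma membrane and chloroplast interiors in the same cells. The plasma membrane supplies your GFP reference, normally around 2–3 ns, whereas autofluorescence tends to be shorter-lived. Spectral unmixing with GFP and unlabeled chloroplast references is the alternative if lifetime equipment is unavailable.

Next, scan wavelengths for better contrast, starting near 482 nm excitation and 525–542 nm detection. Count a halo as autofluorescence if it lacks GFP's lifetime or disappears while the plasma membrane stays bright. Only a verified GFP halo warrants envelope markers or immunogold labeling. For now, claim the plasma membrane alone, remembering that imaging could miss trace amounts in the envelope.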